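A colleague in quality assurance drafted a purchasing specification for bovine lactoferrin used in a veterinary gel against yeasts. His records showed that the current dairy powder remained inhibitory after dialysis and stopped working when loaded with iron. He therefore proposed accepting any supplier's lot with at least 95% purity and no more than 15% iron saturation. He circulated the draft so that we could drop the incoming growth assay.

This specification could admit material about 16-fold weaker than the current powder. Pure, largely intact lactoferrin can remain weak even when stripped of iron, and a purity threshold may favour it over potent, fragment-rich lots.

His observations do not show that empty sites determine potency. Fragments may be retained during dialysis, and iron loading also protects lactoferrin from proteolysis, which may reduce peptide release.

He should first profile current and candidate lots by SDS-PAGE at about 2 and 100 μg per lane, confirming fragments by MALDI-TOF. Each lot then needs an untreated portion, one dialysed against pH 3 citrate and then water for a day each, and one loaded with ferric nitrilotriacetate at two irons per protein and dialysed. After remeasuring protein and iron, he should assay them together up to 1,024 μg/ml. Differences among depleted lots estimate the contribution of source, while differences within a lot estimate that of iron.

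The specification should include a fragment profile and retain the growth assay. The link to fragments is still correlational, and testing size fractions would help establish it.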